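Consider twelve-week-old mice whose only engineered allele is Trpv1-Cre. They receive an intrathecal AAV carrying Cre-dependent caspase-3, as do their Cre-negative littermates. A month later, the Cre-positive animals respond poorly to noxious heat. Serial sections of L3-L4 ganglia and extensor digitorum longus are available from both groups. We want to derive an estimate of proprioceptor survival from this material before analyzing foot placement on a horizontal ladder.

The killing construct arrived at twelve weeks, so only cells making Cre from then onward can activate it. To see why that matters, start with how a count arises.

Let a control ganglion contain N proprioceptors. A share s supplies back muscles. If treatment kills a fraction b of those and a fraction r of the rest, the surviving number is

M = N[s(1 − b) + (1 − s)(1 − r)].

The measured fractional loss is therefore

1 − M/N = sb + (1 − s)r.

At L3-L4, s is about 0.1. With b = 0.5 and r = 0, the count falls only 5%, and leg spindles remain normal. Such unequal killing is a concern when an inherited ablation allele records embryonic Trpv1 expression in back proprioceptors. That design calls for thoracic ganglia, back muscle and median motor column counts.

Here, embryonic Cre had no construct to recombine. There is thus no developmental reason for b to exceed r. Setting both equal to k gives

1 − M/N = sk + (1 − s)k = k.

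The subtype share cancels, and the ordinary lumbar comparison estimates what we want.

1. Verify depletion of TRPV1 neurons in the sampled ganglia, which shows that the vector worked there.
2. Count cells positive for both parvalbumin and Runx3 per ganglion, using identical sampling in all animals.
3. Average within each mouse, then across mice, to obtain M for the ablated group and N for controls.
4. Report survival as M/N with a confidence interval.
5. Stain the leg muscle for VGLUT1 and neurofilament, and compare total innervated spindles to confirm that peripheral endings remain.

A ratio close to one with a tight interval, together with normal spindle numbers, supports sparing. The ladder analysis can then proceed without further dissection.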